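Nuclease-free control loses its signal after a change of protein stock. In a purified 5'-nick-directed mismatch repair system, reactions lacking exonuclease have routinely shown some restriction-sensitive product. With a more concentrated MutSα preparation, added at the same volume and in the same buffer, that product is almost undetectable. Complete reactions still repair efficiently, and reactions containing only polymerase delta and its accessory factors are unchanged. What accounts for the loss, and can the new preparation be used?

Most likely the extra MutSα is suppressing strand displacement by polymerase delta. Without exonuclease, the polymerase can restore the site by displacing the strand from the 5' nick through the mismatch. Yeast MutSα blocks this through its interaction with PCNA, possibly by competing for it, and a slight molar excess over PCNA trimer can nearly abolish the product. Excision leaves a gap that is easily filled, so complete reactions still work. If your proteins are not from yeast, the same may apply but needs testing. The buffer is unlikely to be responsible, since its composition and volume are unchanged.

The other possibility is that the old stock carried a trace of nuclease and the new one is cleaner. This becomes the favorite if the old stock raised product well above the polymerase-only level.

Compare both stocks on a Coomassie gel and calculate each one's molar ratio to PCNA trimer in the reaction. Then titrate them at matched concentrations, roughly 10 to 200 nM, with and without exonuclease, alongside a polymerase-only lane. Also try raising PCNA above MutSα, which should restore product. If dilution brings the product back and the curves overlap, it is simply dose. If only the old stock supports product, incubate each with nicked substrate, magnesium and ATP, without polymerase, and look for excision on a denaturing gel. If the new stock suppresses the polymerase-only signal much more strongly at equal concentration, suspect an inhibitor and gel filter it.

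The new preparation is very likely fine, given the efficient complete reactions. Dilute it in storage buffer to match earlier experiments, or keep the higher dose for its lower background, and add it by molarity from now on. Measure exonuclease-dependent repair against the lane with MutSα but no nuclease, since subtracting the polymerase-only signal would underestimate it.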